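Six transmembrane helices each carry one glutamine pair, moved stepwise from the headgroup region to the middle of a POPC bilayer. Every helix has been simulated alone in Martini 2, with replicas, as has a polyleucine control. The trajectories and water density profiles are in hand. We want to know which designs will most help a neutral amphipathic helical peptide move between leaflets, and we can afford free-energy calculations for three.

These profiles arise because polar side chains disturb the lipids around them. At intermediate depth, a glutamine is close enough to the surface to pull water inward. Near the midplane, it lowers the density of lipid tails without admitting water. That depletion itself eases crossing. Hydration therefore peaks partway down, while the barrier generally keeps falling toward the center, so ranking by water or thinning can discard the best helix.

It follows that we must count the missing tails directly, in a slab thin enough to isolate the core.

1. Use at least a microsecond per helix in identical bilayers, dropping any design that leaves the transmembrane state.
2. Let T be the mean number of tail beads within 2.0 nm of the helix laterally and 0.5 nm of the membrane center vertically.
3. Any helix displaces some lipid, so compare with the control: dry disruption = T(reference) − T(design).
4. Let W be the mean number of water beads within 2.5 nm laterally and 2.0 nm of the center vertically. Then wet disruption = W(design) − W(reference). Inspect each leaflet separately for off-center pairs.
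5. Plot both against depth with replica errors, since counts may differ by only a few percent.
6. Rank by dry disruption, using water to separate close candidates. Prefer deeper pairs when differences are unresolved, and never reject a central pair for being dry.

This ranking is an inference from limited evidence, and other labs' results are mixed. Test it by spending the three calculations on two leaders and the wettest design as a contrast. Any weighted score needs calibration against your own barriers. Neither count captures direct attraction between helix and peptide. Recheck the cutoffs in other membranes or models, and do not assume the order transfers to charged, nonhelical or pore-forming peptides.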